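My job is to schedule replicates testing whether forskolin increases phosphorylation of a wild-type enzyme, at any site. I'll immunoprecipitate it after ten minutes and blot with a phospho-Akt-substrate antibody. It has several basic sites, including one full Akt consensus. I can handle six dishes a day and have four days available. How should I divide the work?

There is one ideal match among several looser ones, and counting only ideal matches misses real contributors. This antibody can see PKA-type sites lacking the −5 arginine, which is why a band may persist after its supposed site is mutated.

That could well apply to this enzyme. But it misleads only when I attribute the band to a particular residue, and my question is about phosphorylation anywhere. An increase answers it whether one site contributes or three.

I'll use the ordinary design: three vehicle and three forskolin dishes daily, from a fresh culture each day. I'll blot each day's samples together, normalise to recovered enzyme, average within treatments, and analyse four paired comparisons.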